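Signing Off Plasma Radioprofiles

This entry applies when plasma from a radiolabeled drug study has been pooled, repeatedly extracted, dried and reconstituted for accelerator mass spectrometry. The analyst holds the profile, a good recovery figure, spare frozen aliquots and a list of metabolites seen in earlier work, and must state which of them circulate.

A hasty report may omit a circulating hydroxylated metabolite that the workup converted into its N-desmethyl product, leaving recovery unchanged.

1. Precipitate untouched aliquots once, cold, without evaporation, because minimal handling helps fragile metabolites survive.

2. Run them promptly by LC-MS beside the processed extract, seeking every known metabolite, because that extract alone would repeat the error.

3. Report anything confirmed only in fresh aliquots as circulating but unquantified, because the signal is uncalibrated. Its product's peak may include both compounds.

4. Until then, write "not detected in processed extracts," because absence from plasma is unproven.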